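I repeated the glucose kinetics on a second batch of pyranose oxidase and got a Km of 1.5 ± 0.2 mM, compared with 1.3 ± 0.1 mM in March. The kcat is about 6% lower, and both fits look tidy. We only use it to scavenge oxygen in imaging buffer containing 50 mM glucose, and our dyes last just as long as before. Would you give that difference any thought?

No, I'd treat the two batches as equivalent and carry on. The Km values differ by 0.2 mM, about the size of their combined uncertainty, and fitting errors usually understate the variation between experiments done months apart. A 6% change in kcat is also ordinary, since a small difference in the protein determination, active fraction or assay temperature would cover it.

At 50 mM glucose, the enzyme is about 97% saturated with sugar using either Km. Even if the lower kcat is real, clearing the oxygen would take only about 6% longer. Your unchanged dye lifetimes show that it is doing the job under the conditions you care about.

- Use the new batch at the same concentration, with the same glucose and catalase. There is no need to repeat the kinetics or compensate for the 6%.
- Record both sets of constants with the batch details and assay temperature, as they give you a first idea of normal variation.
- For future batches, a single activity measurement at 50 mM glucose and your usual look at dye lifetime will be enough. If any March enzyme is left, keep a frozen aliquot for a side by side comparison.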